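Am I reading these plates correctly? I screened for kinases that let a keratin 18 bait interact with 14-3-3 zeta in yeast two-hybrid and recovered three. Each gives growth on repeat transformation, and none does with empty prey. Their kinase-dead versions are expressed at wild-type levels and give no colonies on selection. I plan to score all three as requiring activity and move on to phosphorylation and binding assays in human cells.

Yes, go ahead. Dead-mutant results become ambiguous when the mutant still supports growth, since a kinase that physically links bait and prey can switch on the reporter and conceal whatever its catalysis contributes. Your mutants are present and give no colonies, so linking alone is not driving your reporter, and you have no ambiguous hits to rescue.

Write "activity required in yeast" for all three and run your planned assays with active kinase, dead kinase and empty vector. Those will test whether keratin phosphorylation and 14-3-3 binding also rise in human cells.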